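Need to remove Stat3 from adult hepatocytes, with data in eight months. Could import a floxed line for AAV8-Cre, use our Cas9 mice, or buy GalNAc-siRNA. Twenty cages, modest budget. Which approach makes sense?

I'd use your Cas9 mice with AAV8-delivered guides. They are already in house, need only one injection, and should give you a validated knockdown in about four months, leaving time for the experiment.

1. Start breeding now, and test three or four guides in a Cas9-expressing mouse cell line. Target early coding exons shared by Stat3 alpha and beta, and keep the best two.
2. Have a vector core package each guide and a control targeting a neutral locus, allowing four to six weeks. If your Cas9 is Cre-dependent, include TBG-Cre, which also restricts editing to hepatocytes. With constitutive Cas9, you rely on AAV8 tropism, so check other tissues.
3. Pilot 1 × 10^11 and 3 × 10^11 genome copies intravenously in eight-week-old mice, three per group. Females often transduce less well, so test both sexes if you will use both.
4. After three weeks, check editing by amplicon sequencing, protein by western, and phospho-STAT3 by staining about 30 minutes after IL-6. Aim for loss in at least 80 to 90% of hepatocytes. Whole liver will retain some signal from other cell types.
5. Run the main cohort with roughly eight per group, adjusted for your endpoint's variability, and confirm the key result with the second guide.

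The floxed line with AAV8-TBG-Cre is better if you need near-complete deletion, since Cas9 leaves some in-frame alleles. That matters most in regeneration or tumour studies, where escaping cells can expand. Use about 1 to 2 × 10^11 genome copies, with AAV8-TBG-GFP controls. Import, quarantine and breeding could take five or six months, so it only fits if you order live homozygotes now.

GalNAc-siRNA suits a short or reversible experiment, typically at 3 to 10 mg/kg subcutaneously every two to four weeks. Knockdown is incomplete and repeat dosing adds cost, but it needs no breeding, making it your best fallback if the pilot disappoints.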